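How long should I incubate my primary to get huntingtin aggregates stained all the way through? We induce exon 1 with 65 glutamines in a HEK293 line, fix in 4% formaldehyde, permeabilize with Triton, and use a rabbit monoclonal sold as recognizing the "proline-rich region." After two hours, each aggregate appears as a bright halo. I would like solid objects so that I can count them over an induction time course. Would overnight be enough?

Best answer: A halo forms when an antibody binds at an aggregate's edge but little in its middle. That can happen because it never arrives there, or because its particular epitope is unavailable when it does. Longer incubation mainly addresses arrival, yet with huntingtin, two clones against the proline-rich region can give a halo and a solid spot on the same object.

Ask the supplier for the exact epitope. Clones recognizing the mixed sequence between the proline runs usually mark edges, whereas those recognizing the runs themselves can mark interiors. Assuming yours is the former, add a mouse antibody of the latter kind to the same coverslip, leave out retrieval, and run parental cells as a control. Test a few, because some perform poorly at longer glutamine lengths.

Overlay the two intensity profiles across each aggregate. A solid mouse signal within a rabbit halo makes a general barrier unlikely and indicates different epitope availability. Halos with every clone leave the question open, including penetration.

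For the time course, count anything detected by either antibody, recording each channel as ringed, filled or unlabeled. Either one alone may miss aggregates.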